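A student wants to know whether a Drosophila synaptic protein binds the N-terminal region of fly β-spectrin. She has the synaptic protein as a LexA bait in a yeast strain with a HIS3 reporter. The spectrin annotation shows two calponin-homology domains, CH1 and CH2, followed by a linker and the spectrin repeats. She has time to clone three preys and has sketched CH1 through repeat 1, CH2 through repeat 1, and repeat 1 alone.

**Why might all three preys miss a real partner?**

In mammalian β-spectrins, the first helix of CH2 can suppress binding even after CH1 is gone. Her two longer preys both carry that helix, while the shortest would lose any site straddling the CH2–repeat junction.

**What should she clone instead?**

She should locate the helix by alignment and start one prey just after it, keeping the remaining CH2, the linker and repeat 1. This cut matters most, since it can turn a barely detectable signal into a strong one. The second prey should be identical but with the helix restored, which tests inhibition and serves partners needing intact CH2. The third can cover the whole region if CH1 binding is plausible, or otherwise a shorter stretch across the junction.

**How will she know whether the cut helps in flies?**

That is uncertain beforehand, so she should rank the preys across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. She should confirm that weak preys are expressed and test for stickiness with bait point mutants and an equivalently truncated paralogue.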